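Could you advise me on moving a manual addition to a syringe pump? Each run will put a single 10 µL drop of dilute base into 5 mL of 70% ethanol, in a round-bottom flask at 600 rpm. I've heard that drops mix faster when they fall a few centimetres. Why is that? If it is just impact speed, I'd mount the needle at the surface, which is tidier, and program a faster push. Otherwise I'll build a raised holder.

The cause has not been settled. Faster impact is one possibility, but height might instead change where the drop lands in the vortex. You therefore can't count on a harder push to replace the fall.

The benefit itself is established for your conditions. Expect a 3.5 cm fall to mix roughly five to eight times faster than a surface feed, at least as much as you would gain by going from 400 to 800 rpm. Stay at 600 rpm, since the advantage is lost at 200. Build the holder and clamp the tip 3.5 cm above the liquid.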